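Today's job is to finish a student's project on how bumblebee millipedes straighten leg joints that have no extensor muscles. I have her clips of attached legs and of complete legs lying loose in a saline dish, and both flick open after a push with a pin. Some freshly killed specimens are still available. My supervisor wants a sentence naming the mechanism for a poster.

Most people would compare attached and loose legs, then write "elastic recoil." But a narrow coxa can trap hemolymph, so my pin could be creating the pressure that straightens them. I'll repeat matched bends without the coxa, then on one joint with both adjoining segments cut open midway. Abrupt slowing and a joint that stays folded would suggest local hydraulics. If the joint rebounds quickly, I'll slit its ventral membrane to test that spring. The poster gets "probably," since this lightly tested approach needs confirmation by torque measurements at controlled pressures.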